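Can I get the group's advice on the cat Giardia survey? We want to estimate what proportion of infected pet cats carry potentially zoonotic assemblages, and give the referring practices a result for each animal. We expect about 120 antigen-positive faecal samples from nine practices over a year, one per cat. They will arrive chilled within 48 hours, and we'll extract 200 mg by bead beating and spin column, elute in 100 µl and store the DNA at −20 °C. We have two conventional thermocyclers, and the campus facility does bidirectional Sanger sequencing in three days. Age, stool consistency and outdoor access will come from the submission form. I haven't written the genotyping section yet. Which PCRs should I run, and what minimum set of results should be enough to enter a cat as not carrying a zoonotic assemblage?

The usual choice is nested PCR and sequencing of beta-giardin (bg), gdh and tpi, which separates the feline assemblage F from the potentially zoonotic A and B. Would the DNA reach those reactions in usable condition? Cysts tolerate two chilled days, and bead beating opens them, so I see no problem with your handling. Scarce template or faecal inhibitors may defeat some reactions, but those cats simply remain untyped. The multicopy small subunit rRNA target would amplify more often, but its usual short fragment separates A from F poorly.

The harder case is a cat carrying both F and A. With general primers, both templates compete in one tube through two rounds of amplification. If A starts at, say, one copy in twenty, it will probably stay in the minority, and Sanger sequencing typically misses variants below about 15 to 20%. You would get a clean F trace. Further loci sample the same lopsided mixture, so even three F results could wrongly reassure an owner and lower your estimate. I can't tell how common such cats will be, but primers specific to A or B let the minority template amplify without that competition, and they suit your cyclers and eluate volume.

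I would therefore run nested bg and gdh with bidirectional sequencing, plus separate A-specific and B-specific tpi PCRs in duplicate on every sample. Include controls containing a little A or B in excess F faecal DNA, and sequence every specific product, since cross-priming on F is a risk. Confirmed A or B in any assay counts as potentially zoonotic.

Enter a cat as "no zoonotic assemblage detected" only when at least one locus gives an unambiguous F or other host-adapted sequence, none suggests A or B, and both specific assays are negative in duplicate with working controls. Report remaining cats as unresolved. I'm confident in this rule, within the assays' detection limits.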